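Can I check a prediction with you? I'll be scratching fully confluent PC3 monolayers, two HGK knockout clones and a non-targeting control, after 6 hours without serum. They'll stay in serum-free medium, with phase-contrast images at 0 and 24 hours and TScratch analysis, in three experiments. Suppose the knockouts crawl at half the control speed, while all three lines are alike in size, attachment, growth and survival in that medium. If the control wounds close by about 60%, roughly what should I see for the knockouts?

Let's draw the scratch as a strip with two edges moving inward. The area covered is the edge length multiplied by the distance travelled, so while the gap remains open, closure is proportional to speed. If we take an illustrative 500 µm wound, 60% closure means that each control edge advances 150 µm in 24 hours. At half the speed, each knockout edge advances 75 µm, and together they cover 150 µm of the original 500. The controls still have 40% of their gap open, so we have no ceiling compressing the comparison.

We should ask whether division could fill enough of the gap to mislead us. We have stipulated equal growth, so it cannot create a difference between the lines. A shared contribution could still soften one: if division supplied ten of the control's 60 percentage points, we would halve only the other 50 and get 35% for the knockouts. Division would have to supply about a third of control closure just to bring that to 40%. In confluent, serum-starved cultures over one day, its contribution is probably smaller.

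We also need comparable starting widths, because the same advance closes a larger percentage of a narrow scratch. The knockout scratches would have to be consistently half as wide to erase the effect, which is unlikely with the same tool and equal attachment, and we would see it in the time-zero images.

So we should expect roughly 30% closure in both knockout clones, against 60% in the control. In TScratch, that means about 70% of the initial wound area remains open for the knockouts, compared with 40% for the control.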